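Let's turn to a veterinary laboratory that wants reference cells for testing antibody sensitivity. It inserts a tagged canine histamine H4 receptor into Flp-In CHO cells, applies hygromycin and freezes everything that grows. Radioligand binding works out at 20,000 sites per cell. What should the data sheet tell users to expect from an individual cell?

So far, it can promise only the average. You might expect one insertion site to give one expression level, but the antibiotic selected for survival alone. Some receptors come out even, others stretch from invisible to abundant, and we can't reliably predict which. Half the cells at zero and half at 40,000 would bind identically. So model a tight peak alongside broad populations with a quarter or half negative, all averaging 20,000. Those imply different antibody sensitivities, which means you must stain the tag, set the threshold with parental cells and report the measured distribution.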